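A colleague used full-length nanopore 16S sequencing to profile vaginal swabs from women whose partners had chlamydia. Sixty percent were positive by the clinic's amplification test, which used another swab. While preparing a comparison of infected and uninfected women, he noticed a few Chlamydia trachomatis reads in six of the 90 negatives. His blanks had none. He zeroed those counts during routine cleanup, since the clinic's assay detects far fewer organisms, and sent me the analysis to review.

Those counts should be restored, because most of the six women may be infected. A detection limit applies only to material in the tube, and the clinic's swab may have missed a sparse infection. Changing sequencers does not alter that.

The expected infected share of negatives is p(1−Se)/[p(1−Se)+(1−p)Sp], with prevalence p, clinical sensitivity Se and specificity Sp. At 60% prevalence, 95% sensitivity and near-perfect specificity, it is about 7%, enough to account for all six.

Evidence on how often such cases confirm is thin, so he should test them. I recommended replicate C. trachomatis qPCR on separately extracted cervical specimens, alongside blanks and women negative by both methods. Similar positivity in those women would undermine the confirmation, and reads that track heavily infected neighboring samples would suggest contamination.

He should then move confirmed women into the infected group and repeat the comparison with the original labels as a sensitivity analysis. Clinic-positive women without reads stay positive, because sequencing misses many infections.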